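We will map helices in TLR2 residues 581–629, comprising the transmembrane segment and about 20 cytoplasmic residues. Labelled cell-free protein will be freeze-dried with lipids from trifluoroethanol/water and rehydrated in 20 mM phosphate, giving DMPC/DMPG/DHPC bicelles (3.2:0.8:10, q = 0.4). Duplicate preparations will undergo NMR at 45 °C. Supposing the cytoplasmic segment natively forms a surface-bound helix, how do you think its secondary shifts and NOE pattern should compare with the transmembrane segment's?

Secondary shifts and short-range NOEs report local backbone geometry, so a helix lying on the membrane should look much like one crossing it, provided it survives sample preparation.

Trifluoroethanol could induce helix at the start, but freeze-drying removes most of it, and a short peptide rehydrated at 45 °C should re-equilibrate quickly. It would take substantial residual solvent to hold an artificial helix. Any protein that aggregates along the way, including through its cysteines, would mostly disappear from the spectrum or give extra peaks. That chiefly costs sensitivity, and a little reductant is a reasonable precaution.

The more interesting question is whether the segment has room to bind. At q = 0.4, the lipid-rich patch is roughly 3–4 nm across, while a helix of 15–20 residues is about 2–3 nm long, so it may well reach the rim. However, the rim still offers phosphocholine headgroups over a hydrophobic interior, and these small bicelles are fluid, partly mixed particles that adjust around a protein. To change your answer, that surface would have to unfold or release the helix. This is unlikely for a tethered amphipathic segment with anionic DMPG available to its basic residues. Altered tilt or some end fraying is more plausible, and neither would erase the helical signature.

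I would therefore expect two helical stretches with the same kind of pattern. Both should show positive Cα secondary shifts of roughly 2–4 ppm, positive carbonyl shifts, negative Hα shifts, strong sequential amide NOEs, and αN(i,i+3), αβ(i,i+3) and some αN(i,i+4) contacts. The cytoplasmic values may be somewhat smaller, fading towards the C terminus, probably with a short break at the junction. These data would map the helices, while showing that the second lies on the surface would need lipid NOEs or paramagnetic accessibility measurements.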